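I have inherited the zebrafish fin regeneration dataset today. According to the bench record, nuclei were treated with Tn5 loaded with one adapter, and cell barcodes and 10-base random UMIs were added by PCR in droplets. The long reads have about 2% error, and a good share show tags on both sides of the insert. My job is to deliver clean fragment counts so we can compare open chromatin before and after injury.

With one adapter, the two ends of every strand are complementary. They can probably pair and let a bare 3′ end copy the strand's own barcode and UMI. I should therefore expect mostly matching UMIs, although independent priming would predict about one pair in a million. Filtering them out would waste good fragments.

I will reverse-complement one tag, reconcile the cell barcodes, and put conflicts aside. Only about 0.98^20, or two thirds, of true UMI copies will agree perfectly, so I need edit distances. Shuffling UMIs within cells will show me the chance distribution, and my cutoff will sit above the error shoulder where few shuffled pairs pass.

Pairs within that cutoff can correct each other. Unmatched and single-barcode reads stay in too. I will deduplicate on cell barcode and insertion coordinates, because later priming could add UMIs to the same fragment.

Will fish give the roughly 80% matching expected on one mammalian platform? I must measure that, and verify that matched reads align once and have diverse UMIs. If few match, I will suspect my parsing first.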